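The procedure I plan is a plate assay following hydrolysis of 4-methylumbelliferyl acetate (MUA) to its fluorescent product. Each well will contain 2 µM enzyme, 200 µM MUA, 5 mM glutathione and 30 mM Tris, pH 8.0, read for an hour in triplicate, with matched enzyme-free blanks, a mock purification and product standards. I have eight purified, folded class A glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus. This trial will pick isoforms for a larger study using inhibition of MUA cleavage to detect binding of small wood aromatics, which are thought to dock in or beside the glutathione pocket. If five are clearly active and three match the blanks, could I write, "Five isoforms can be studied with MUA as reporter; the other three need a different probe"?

Let's start with what makes a well glow. The reader sees free methylumbelliferone, whether the acetate went to water, to glutathione or onto the protein. So "active" means faster release than the blank in this particular mixture.

For the five positives, a host esterase is addressed by your mock purification, and spontaneous cleavage by the blanks. A single acetylation of the enzyme would release only about 2 µM product, which your standards can distinguish from sustained turnover. Those five look believable.

Now, could a usable enzyme match the blank? They're folded, so gross denaturation isn't the explanation. But at pH 8, some of that 5 mM glutathione is thiolate, which attacks aryl esters by itself. That raises the background and uses up substrate, so modest activity could disappear into it. Subtraction won't restore the lost sensitivity.

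And does the reaction even need glutathione? It would if the enzyme transfers the acetyl group to it, but true hydrolysis needn't. You think small aromatics dock in or beside the glutathione pocket, and MUA is itself a small aromatic. If the binding constant for glutathione were, say, 100 µM, then 5 mM would fill about 98% of the sites. That could support cleavage in one isoform and shut MUA out of another. The second would look just like your blank, yet might be an excellent reporter enzyme without glutathione. None of your controls separates those cases, because they all contain it.

That matters for the larger study too, since bound glutathione could keep out the very wood compounds you want to detect. Still, simply dropping it could lose any isoforms that depend on it.

So I wouldn't write that sentence yet. Run all eight with and without glutathione, each condition against its own blank, and compare initial rates. Take forward every isoform that works in either, preferring the glutathione-free condition where possible, and seek another probe only for those silent in both.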